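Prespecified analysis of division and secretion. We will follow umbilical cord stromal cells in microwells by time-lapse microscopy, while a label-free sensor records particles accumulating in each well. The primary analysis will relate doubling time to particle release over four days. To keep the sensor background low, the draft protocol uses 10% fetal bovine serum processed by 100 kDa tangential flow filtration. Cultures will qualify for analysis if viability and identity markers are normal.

We will amend both the serum and the qualification rule. Filtration at this cutoff removes most serum protein, and cord cells divide more slowly in the product even at 10%. Our own guess is that they lack growth factors. Their viability and markers remain normal, so the draft would accept cultures whose doubling time had been distorted by the medium.

The candidate replacement is serum precipitated with polyethylene glycol (PEG), which has a similarly low background and about fourfold more protein. Four parts serum and one part 50% w/v PEG 6000 will stand overnight at 4°C before a 30-minute spin at 1,500 × g. We will use the supernatant, sterile-filtered, at 5%.

This maintains adipose stem cell growth. To qualify for our cord cells, each lot must give day-four cell counts comparable to untreated serum at the equivalent 4%, with the draft medium run alongside. Cell-free and PEG-only wells will reveal background and sensor interference.

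We will record in PEG-treated serum if it passes, and otherwise in serum ultracentrifuged at 25% for 18 hours at 120,000 × g.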